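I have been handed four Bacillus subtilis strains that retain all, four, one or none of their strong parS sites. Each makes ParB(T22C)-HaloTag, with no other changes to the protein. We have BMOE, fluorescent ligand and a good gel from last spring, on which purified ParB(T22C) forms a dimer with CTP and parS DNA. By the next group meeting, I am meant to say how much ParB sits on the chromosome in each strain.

My first thought is to rank the strains by dimer fraction. But BMOE reports whether the gate is closed now, and a protein that closed to load need not stay closed. In cells that hydrolyse CTP normally, much of the ParB around parS apparently has an open gate. I should expect barely detectable dimer even with every site present, so all four lanes would look alike.

Could E78Q rescue this? It would give a strong band, but that mutant closes largely without parS and also spreads differently. I would still not be measuring loading.

So I will keep hydrolysis intact and do ChIP-qPCR with anti-ParB serum, preferably in untagged versions of the strains. I need recovery relative to input at each parS position, its flanks and a distant locus, with the strain lacking sites as my baseline. For totals, I will integrate background-subtracted ChIP-seq signal across each whole enriched region, scaled to a spike-in. I will report relative occupancy and check it against the fraction of fluorescent ParB in foci.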